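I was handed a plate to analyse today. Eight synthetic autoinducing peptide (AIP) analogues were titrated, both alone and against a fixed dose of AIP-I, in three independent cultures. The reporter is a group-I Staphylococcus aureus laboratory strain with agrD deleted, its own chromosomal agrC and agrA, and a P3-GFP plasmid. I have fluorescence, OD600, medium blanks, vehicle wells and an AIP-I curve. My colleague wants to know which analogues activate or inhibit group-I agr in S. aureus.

A rushed answer based only on the peptide-alone wells would call the inhibitors inactive, because this strain makes no AIP for them to block. I have the competition wells, so I can avoid that.

Could an apparent activator also be misleading? That happens when AgrC and AgrA are moved into Bacillus subtilis. There, the native inhibitor AIP-III can give about 70% of the cognate response on AgrC-I, and basal AgrA activity can squeeze the window to about twofold. Neither direction nor size can then be assumed to carry back. But these cells are S. aureus, using their own chromosomal receptor and regulator, and S. aureus is what my colleague asked about. There is no change of host, so I can read the plate in the ordinary way.

First, I will subtract the medium blanks from fluorescence and OD600 and divide one by the other to get F. I will flag wells with poor growth so that I do not mistake toxicity for inhibition.

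Second, I will check that the AIP-I curve reaches a plateau clearly separated from vehicle.

Third, I will calculate activation for each analogue alone as (F_sample − F_vehicle)/(F_saturating AIP-I − F_vehicle), leaving negative values in.

Fourth, I will calculate inhibition as 1 − (F_mixture − F_vehicle)/(F_fixed AIP-I − F_vehicle), taking the reference from the same AIP-I dose used in the mixtures.

Fifth, I will fit dose–response curves for each culture and report EC50 or IC50, the maximum effect, and the spread between cultures.

Last, I will assign the labels. An analogue that raises signal alone is an agonist, and a partial one if it plateaus below AIP-I. One that only lowers the AIP-I response is an inhibitor. One that does neither is inactive over this range. Those calls answer the question directly, and I will send them without requesting another reporter.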